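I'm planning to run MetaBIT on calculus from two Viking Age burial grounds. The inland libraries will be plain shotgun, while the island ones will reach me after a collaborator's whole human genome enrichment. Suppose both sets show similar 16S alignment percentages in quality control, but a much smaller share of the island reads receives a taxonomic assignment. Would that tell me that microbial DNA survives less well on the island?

Only the island libraries will be captured, so I couldn't blame preservation. That workflow roughly halves the 16S-to-OTU assignment rate even in well-preserved calculus, without lowering the 16S proportion, and the drop appears with MetaBIT too. I need a few libraries sequenced before and after capture, subsampled equally and processed identically. I'll compare unique assigned reads per million sequenced, leaving duplicates in the denominator. If that yield holds, I need no extra depth. If it falls, I'll try proportionally deeper sequencing and check that it adds unique assigned reads. Then I'll compare the sites' phyla at equal assigned depth.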